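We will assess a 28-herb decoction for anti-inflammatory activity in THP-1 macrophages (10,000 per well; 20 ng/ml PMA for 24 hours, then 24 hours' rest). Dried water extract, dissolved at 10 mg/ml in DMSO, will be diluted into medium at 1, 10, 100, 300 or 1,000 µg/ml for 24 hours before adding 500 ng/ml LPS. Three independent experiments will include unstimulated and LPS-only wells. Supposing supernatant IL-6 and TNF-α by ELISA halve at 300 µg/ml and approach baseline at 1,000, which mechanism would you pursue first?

An ELISA measures the cytokine accumulated in a well, which depends on both the number of living cells and how much each secretes. Anything that kills or detaches macrophages during the 24-hour pretreatment will therefore look anti-inflammatory.

Could that happen here? The dilutions make it likely. From a 10 mg/ml stock in DMSO, 100 µg/ml carries 1% solvent, 300 µg/ml carries 3%, and 1,000 µg/ml carries 10%. THP-1 assays usually keep DMSO at roughly 0.1–0.5%. A day in 3% can suppress cytokine production and compromise viability, and a day in 10% should kill most cells. The apparent activity tracks those concentrations, and neither the unstimulated nor the LPS-only wells account for them. The extract could add toxicity of its own.

I would pursue solvent toxicity first, and would not begin work on NF-κB or MAP kinases from these results. Three independent experiments would simply reproduce the same artefact.

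Since this is a water extract, dissolve it in water or medium and sterile-filter it, or keep DMSO constant at 0.1% or less with a matched vehicle control. Measure viability at every dose in the presence of LPS, preferably by live/dead cell counts, because coloured, reducing herbal compounds can distort MTT readings. Running 1%, 3% and 10% DMSO alone would show how much of the original effect it explains. Signalling studies become worthwhile if cytokines still fall while viable cell numbers hold steady.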